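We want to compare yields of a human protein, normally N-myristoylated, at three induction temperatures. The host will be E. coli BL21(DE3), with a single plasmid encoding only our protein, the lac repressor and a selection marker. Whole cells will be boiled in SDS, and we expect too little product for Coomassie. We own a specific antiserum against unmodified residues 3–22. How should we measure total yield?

Losing inclusion bodies is the usual concern, but you're boiling whole cells, so insoluble product is included.

A subtler issue is relying on a narrow probe for a target that has alternative forms, since any form it fails to bind goes uncounted. Primers for the parC gene of a cattle mycoplasma, for instance, overlook a divergent second version and any mutation in it. A serum like yours can likewise all but overlook myristoylated protein on a denaturing blot, even though its peptide starts after Gly2, which would make a good yield look poor.

For that to happen, something has to attach the myristate. E. coli has no N-myristoyltransferase, and your plasmid supplies none, so the product will be unmyristoylated at every temperature.

Go ahead with a standard western using your serum. Load equal cell equivalents, keep the bands within the linear range, and compare all three temperatures on one membrane.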